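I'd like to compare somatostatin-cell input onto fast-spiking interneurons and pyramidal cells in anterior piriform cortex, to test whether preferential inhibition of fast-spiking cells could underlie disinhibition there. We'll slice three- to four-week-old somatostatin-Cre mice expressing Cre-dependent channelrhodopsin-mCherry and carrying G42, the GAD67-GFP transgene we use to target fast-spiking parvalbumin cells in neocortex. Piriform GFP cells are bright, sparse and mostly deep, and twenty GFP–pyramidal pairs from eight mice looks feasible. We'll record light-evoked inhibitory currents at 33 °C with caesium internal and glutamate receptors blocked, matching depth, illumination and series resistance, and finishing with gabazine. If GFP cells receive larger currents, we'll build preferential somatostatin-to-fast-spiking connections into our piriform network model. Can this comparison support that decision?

If somatostatin cells preferentially inhibit fast-spiking interneurons, and GFP marks those interneurons, the GFP member of each pair should show the larger current. Several other routes to that result are well covered. Matching depth, illumination and series resistance limits recruitment and recording biases, caesium reduces dendritic attenuation, and glutamate blockade removes polysynaptic excitation. Gabazine would expose any direct photocurrent. Twenty pairs could reveal a substantial difference, allowing for their grouping within eight mice.

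However, the same result would appear if the GFP cells were another interneuron type receiving strong somatostatin input. The only stated basis for calling them fast-spiking is the behaviour of G42 in neocortex. It is a GAD67 transgene whose restriction to a subset of interneurons depends on its insertion site and regulatory context, so it does not directly report parvalbumin. Piriform is paleocortex, with a different interneuron complement, and that selectivity need not carry over.

Nothing in the proposal settles this. Bright, sparse, deep cells could be parvalbumin cells, but deep piriform also contains somatostatin and regular-spiking multipolar interneurons. Caesium prevents a meaningful assessment of firing, and abolition by gabazine identifies the input without identifying its recipient. A clean, reproducible difference could therefore put the connection onto the wrong cell class in the model. That matters because suppressing perisomatic inhibition and suppressing dendritic inhibition have different network effects.

As designed, the comparison would support preferential input to G42-labelled cells, but not yet the proposed model change. I recommend first characterizing piriform GFP cells at this age and depth, using potassium-based current-clamp recordings and staining for parvalbumin and somatostatin. The paired study should use G42 only if those cells prove predominantly fast-spiking and parvalbumin-positive.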